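Dear colleague,

A change of liquid can loosen something that seemed securely attached, and so alter what a measurement means. Cultured intestinal glands can detach in magnesium-free buffer, probably because their adhesion depends on magnesium. If they leave during stimulation, less hormone is recovered from the dish, and the secreted percentage rises misleadingly. Now to your project.

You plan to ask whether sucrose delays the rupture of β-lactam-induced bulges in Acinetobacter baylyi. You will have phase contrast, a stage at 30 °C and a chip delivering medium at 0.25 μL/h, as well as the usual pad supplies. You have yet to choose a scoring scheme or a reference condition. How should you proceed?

You too have a weakly held object in changing liquid, and its departure could masquerade as a response. Your bulges correspond to the glands, though their threat is flow, so adding magnesium is no established cure. In E. coli, detached bulges stop expanding and linger, probably lengthening measured survival. I suspect that yours could too, exaggerating the benefit of sucrose.

Make your reference a sucrose-free run on the chip, matching flow, drug and medium switch. Image every two seconds, and classify each bulge as ruptured while attached, detached, or censored. Report the detached fraction and both sets of lifetimes, with and without detached bulges.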